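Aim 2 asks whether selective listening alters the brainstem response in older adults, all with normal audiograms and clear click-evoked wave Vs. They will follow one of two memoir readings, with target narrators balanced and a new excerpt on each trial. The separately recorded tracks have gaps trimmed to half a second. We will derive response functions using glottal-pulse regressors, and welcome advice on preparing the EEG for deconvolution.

Review: Age-related hearing loss would be the obvious objection, but your entry criteria cover it.

My concern is that a small, quick signal shares the recording with a large, sluggish one, and both follow the stimulus. Deconvolution need not separate them cleanly. If the large one varies between conditions, the small one appears to vary too.

In this aim, the large signal is the cortical response to the start and end of each gap. It depends on attention and survives trimming to half a second. It emerges as a slow displacement across zero lag, which is larger with glottal pulses than with auditory nerve model regressors. Its sign must be read from your own negative lags, but either sign could be mistaken for brainstem modulation.

I would specify the following. Locate silences exceeding 490 ms in each track, zero the EEG wherever either track has one, and deconvolve both talkers against that record. Report the fraction zeroed, since heavy masking can shrink responses, and require matching baselines before measuring wave V. Also replace the new excerpts with passages heard once attended and once ignored, counterbalancing order. Balancing narrators leaves differences between stories uncontrolled.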